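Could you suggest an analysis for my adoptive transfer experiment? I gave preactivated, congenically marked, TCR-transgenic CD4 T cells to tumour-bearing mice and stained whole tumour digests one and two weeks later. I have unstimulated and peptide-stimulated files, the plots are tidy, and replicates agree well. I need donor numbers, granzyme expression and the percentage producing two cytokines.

Base all three readouts on every live singlet carrying the congenic marker, with the cutoff set on tumour-bearing, untransferred controls. Then report CD4-positive and CD4-negative donors separately, taking their proportions from your unstimulated files. Even at one week, a sizeable donor population can lack CD4, with higher granzyme, better killing and fewer double cytokine producers. Starting from CD4 would therefore shrink your counts and cytotoxicity while inflating polyfunctionality, however well replicates agree. This may not hold for every receptor, so check the split at each harvest.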